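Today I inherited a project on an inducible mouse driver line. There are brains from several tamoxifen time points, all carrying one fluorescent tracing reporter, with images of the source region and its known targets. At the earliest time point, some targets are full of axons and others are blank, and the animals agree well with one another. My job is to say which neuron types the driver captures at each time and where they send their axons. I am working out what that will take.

Most people would start by listing the blank targets and concluding that their input neurons were never tagged. But a blank could also mean that the neurons recombined and this reporter barely shows them. Agreement among animals cannot separate those explanations, because they all carry the same reporter.

First, I need to know which cells recombine. I will cross the driver to a broadly expressed, directly Cre-dependent nuclear reporter, such as Tau-mGFP-nLacZ, and identify labeled types across induction times.

The next two steps matter most. I will test each tracing reporter at the time when the apparently missing type is tagged most abundantly. If its axons are undetectable even then, I cannot interpret their absence at the earliest time. I will also repeat the tracing with a reporter at a different locus, leaving drivers, dose and timing alone.

Then I will compare subtype counts across reporters. Density is labeled cells divided by layer length, and composition is the subtype count divided by all labeled cells. I need both, since a small structure can be densely labeled yet supply a modest share. The second reporter may have its own bias. With membrane GFP, for example, bright fibers may obscure faint cell bodies.

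Where the reporters agree, I will trust the pattern, including a restricted one. Where they disagree, I will accept projections traceable to labeled source neurons and regard the blank as a likely detection failure. I must also look for labeled neurons within each target, whose processes could pass for incoming axons.

The evidence on these biases is narrow and offers no correction factor, so I have to check our own line. I will ask whether anyone has validated this reporter in the missing cells, which would make extra crosses less important. Meanwhile, my draft will say where axons were detected with this reporter and that other populations may also have been tagged.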